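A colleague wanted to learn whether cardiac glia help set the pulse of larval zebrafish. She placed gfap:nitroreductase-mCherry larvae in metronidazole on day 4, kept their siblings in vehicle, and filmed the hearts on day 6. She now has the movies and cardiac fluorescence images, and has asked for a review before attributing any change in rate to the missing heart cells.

Repeat the experiment with metronidazole injected into the caudal vein. The bath also exposed central nervous system glia, whose loss could alter the pulse. Injected drug reaches the heart before dispersing, so whole-body dilution can understate cardiac exposure, while nervous tissue may receive too little for ablation despite being permeable. Use the lowest effective dose alongside vehicle injections. Calculate 1 − treated mean / vehicle mean from background-subtracted mCherry in heart and retina, expecting clear cardiac loss with little retinal change. Evidence for sparing is limited, so inspect the brain too.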